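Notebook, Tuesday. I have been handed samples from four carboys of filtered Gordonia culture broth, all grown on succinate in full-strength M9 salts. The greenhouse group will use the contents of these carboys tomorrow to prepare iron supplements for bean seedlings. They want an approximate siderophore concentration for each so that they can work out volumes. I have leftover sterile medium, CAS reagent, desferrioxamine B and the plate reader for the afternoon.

These readings come about when siderophore already in the broth takes iron from the blue dye and lowers its absorbance. How much the cells put there depended on their medium. If I were deciding whether this strain is a good producer, I would want glucose and succinate cultures alongside each other, because either substrate alone can understate a strain's capacity.

But the greenhouse will use these very carboys. A low concentration would be the right answer for their purposes, whatever the cells might have made on another diet. I can go straight to the ordinary assay.

M9 phosphate interferes with CAS, so I will dilute the samples and sterile medium fivefold in water and make standards in that diluted medium. I will check that the blank reads like water, and dilute everything further if necessary. When the 630 nm readings settle, I will take (blank − sample)/blank, interpolate within the linear range and multiply by the dilution. Each carboy gets a label giving its approximate desferrioxamine equivalents.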